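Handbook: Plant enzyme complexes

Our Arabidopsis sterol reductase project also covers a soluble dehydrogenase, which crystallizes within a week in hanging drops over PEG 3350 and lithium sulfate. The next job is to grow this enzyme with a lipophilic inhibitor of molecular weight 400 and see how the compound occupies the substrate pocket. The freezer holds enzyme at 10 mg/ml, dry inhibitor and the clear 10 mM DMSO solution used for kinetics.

1. Plan to test two stock solvents. DMSO loses most of its solvent power when diluted into PEG and salt, and the inhibitor can precipitate heavily enough to stop crystal growth.
2. Combine 250 µl Cremophor EL, 245 µl ethanol, 400 µl PEG 400, 5 µl of 1 M Tris-HCl pH 8.0 and 100 µl water. The surfactant probably keeps the compound in micelles after dilution.
3. Dissolve 1 mg of dry inhibitor in 250 µl of this vehicle. This gives 10 mM, so both stocks deliver the same dose.
4. Mix 1 µl enzyme with 1 µl reservoir, add 0.2 µl of either stock, and seal over the usual reservoir.
5. Include controls for both solvents. Precipitate without enzyme implicates the inhibitor, while precipitate without inhibitor suggests that the enzyme tolerates the solvent or reservoir poorly.
6. If DMSO drops precipitate heavily, change solvent before cutting the dose, which can cost occupancy. Retain DMSO if it gives the complex, since the alternative has little testing behind it.
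7. Calculate an omit map, because crystals can grow with empty pockets.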